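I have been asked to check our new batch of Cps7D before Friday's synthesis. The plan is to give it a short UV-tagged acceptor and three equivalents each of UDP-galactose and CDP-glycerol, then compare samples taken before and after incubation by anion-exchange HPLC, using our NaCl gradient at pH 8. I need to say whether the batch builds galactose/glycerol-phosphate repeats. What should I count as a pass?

I can't require a later peak. On these short acceptors, galactose pulls retention earlier and glycerol-phosphate pushes it later by about as much, so three repeats could look like none. The column suits single transfers and longer chains.

I need 25% PAGE with Alcian blue/silver staining, starting from 10 µl of sample plus 10 µl of 2 M sucrose. I'll load unreacted acceptor and a no-acceptor reaction alongside, because chains started from scratch stain too. I'll pass the batch if its reaction shows products that both controls lack.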